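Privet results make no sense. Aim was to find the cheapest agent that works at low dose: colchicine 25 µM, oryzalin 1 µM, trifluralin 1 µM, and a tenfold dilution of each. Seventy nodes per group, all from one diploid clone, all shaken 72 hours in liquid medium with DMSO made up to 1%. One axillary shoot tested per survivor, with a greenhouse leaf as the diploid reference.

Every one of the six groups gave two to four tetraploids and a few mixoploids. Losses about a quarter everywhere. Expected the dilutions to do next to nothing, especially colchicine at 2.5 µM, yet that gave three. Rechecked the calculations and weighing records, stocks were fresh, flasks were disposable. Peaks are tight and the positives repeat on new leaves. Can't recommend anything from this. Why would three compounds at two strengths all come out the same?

Most likely none of the agents did much, and you're seeing a background rate from something all six groups share. Those doses are all low, and without a DMSO-only control their contribution is unknown.

My first suspect is the 72 hours shaking in 1% DMSO, which probably also explains the uniform losses. Shaking with solvent can sometimes yield tetraploids and mixoploids even in axillary shoots from diploid stock, possibly through stress. Next is tetraploid or chimeric material already in the source clone, which one greenhouse leaf wouldn't reveal.

Test 30 to 50 source shoots now, and check whether the positives trace to particular cultures. Then compare ploidy and survival in directly plated nodes, liquid alone and liquid with DMSO, about 70 each. Tetraploids after direct plating mean you should restart from verified diploids. Tetraploids only after shaking implicate the soak or solvent.

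Alongside, try oryzalin and trifluralin at 10 and 30 µM and colchicine at 1 mM for 24 to 48 hours, ranking them by cost per tetraploid above matched controls.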